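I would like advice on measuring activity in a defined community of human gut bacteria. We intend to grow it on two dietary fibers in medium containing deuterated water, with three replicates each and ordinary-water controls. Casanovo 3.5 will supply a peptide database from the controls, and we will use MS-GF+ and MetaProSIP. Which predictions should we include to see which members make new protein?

Include only those scoring above 0.99. In a defined human gut community grown with deuterated or oxygen-18 water, that cutoff yields more labeled peptides than looser ones, so keeping extra predictions for coverage works against you.

Apply the cutoff to the predictions from your controls and build the database. Search the samples with MS-GF+ at a 1% spectrum-level false discovery rate, run MetaProSIP, and match the labeled peptides to known proteins.

In a mock community with carbon-13-labeled E. coli, loose databases let variants of the same mass win spectra away from reference peptides. There, going from 0.95 to 0.99 brings a net gain of about a tenth in labeled reference matches. Whether the gut community benefits through that competition or simply through a smaller database remains open, but your choice is the same either way.

Timing matters, because deleting entries from a list of top matches does not reassign their spectra. Filter first, and use that one strict database for both fibers.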